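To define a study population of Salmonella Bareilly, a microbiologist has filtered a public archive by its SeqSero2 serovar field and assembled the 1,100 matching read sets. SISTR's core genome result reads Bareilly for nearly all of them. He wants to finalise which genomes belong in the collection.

An archived serovar arises from one input, software version and configuration. Another run therefore need not reproduce it. SISTR's core genome name comes from the nearest reference, so a relative with different flagellin can inherit "Bareilly". Both labels can thus agree and be wrong.

It follows that he should repeat SeqSero2 throughout and look for conflicts sharing one alternative. These might affect a few percent, although only his count will tell. He should remove such a group if an antigen-gene tree, including known references, and genome clustering both support the alternative.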